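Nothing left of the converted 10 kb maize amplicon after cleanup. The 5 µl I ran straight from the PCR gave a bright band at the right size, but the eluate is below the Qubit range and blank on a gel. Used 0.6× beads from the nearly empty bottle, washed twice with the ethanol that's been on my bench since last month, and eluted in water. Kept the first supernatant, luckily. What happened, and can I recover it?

I suspect the old ethanol weakened and washed your DNA off, or the bead dregs bound poorly. Run 10 µl of the supernatant on a gel, allowing for salt distorting migration.

1. A strong band means binding failed, and it's recoverable. Add fresh, well-mixed, room-temperature beads at 0.6× the original PCR volume, bind for 10 minutes and wash twice with fresh 80% ethanol.
2. No band points to the washes or, less likely, incomplete elution. If you still have the beads, elute in 10 mM Tris, pH 8.5, at 37°C for 15 minutes, since long DNA releases slowly, especially when overdried.
3. If neither yields anything, repeat the PCR from converted template. Reamplifying the supernatant risks more bias and chimeras.

Next time, dry the beads for only 30 seconds and keep the washes until you've quantified.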